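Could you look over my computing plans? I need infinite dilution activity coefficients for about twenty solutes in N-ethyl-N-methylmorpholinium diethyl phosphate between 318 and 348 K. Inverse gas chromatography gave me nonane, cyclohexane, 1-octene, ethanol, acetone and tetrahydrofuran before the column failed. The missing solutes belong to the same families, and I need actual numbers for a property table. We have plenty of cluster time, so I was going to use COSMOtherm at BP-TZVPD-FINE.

Keep FINE for your alcohols, ketones and ethers, where it tends to win. With this anion, however, expect it to overshoot alkanes by an order of magnitude, and cycloalkanes and alkenes about fivefold. Your best prospect for those is the cheapest option, BP-SVP-AM1. It runs low, but less so than BP-TZVP. Extra cluster time probably cannot overcome the limits of the interaction model.

Other groups have had mixed outcomes, so let your column data decide.

1. Calculate your measured solutes at all three levels, preparing ions and solutes to match each parametrization. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
2. If you enter the ions separately, halve γ∞ unless the program has already converted to ion pairs.
3. Within each family, take the mean of ln(predicted/measured) to see the bias, and adopt the level with the lowest root mean square. A correct solute order can hide a tenfold error.
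4. Compare slopes of ln γ∞ against 1/T, since even their signs can be wrong.

Tabulate measurements wherever you have them, and flag predicted hydrocarbons as uncertain by at least twofold.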